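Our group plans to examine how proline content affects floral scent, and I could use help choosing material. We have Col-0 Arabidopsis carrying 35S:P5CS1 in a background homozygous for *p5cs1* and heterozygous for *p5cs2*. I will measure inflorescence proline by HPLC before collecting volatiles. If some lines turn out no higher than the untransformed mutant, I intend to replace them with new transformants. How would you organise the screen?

I would add a small salt test before replacing anything. In your mutant background, the related construct 35S:P5CS2 leaves inflorescence proline low under normal watering, and mild salt restores it to roughly the unstressed wild-type value. A poor floral reading can therefore come from a usable line. Salt appears to help with 35S:P5CS1 too, but that is less certain, so check the response in your plants.

First, grow each line next to the untransformed parent on plain water and compare their inflorescences. Rosette readings cannot substitute, since proline can fall around flowering. Lines that clearly exceed the parent need no treatment.

Next, take a few plants from each remaining line and water them with 100 mM NaCl twice per week, starting as they come into flower and continuing throughout the test. Treat wild type and the untransformed mutant alongside, then repeat the HPLC measurement.

Where the treatment lifts a line clearly above the treated parent, use it for the scent work, and collect volatiles from equally treated controls so that salt effects on scent are not assigned to the transgene.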